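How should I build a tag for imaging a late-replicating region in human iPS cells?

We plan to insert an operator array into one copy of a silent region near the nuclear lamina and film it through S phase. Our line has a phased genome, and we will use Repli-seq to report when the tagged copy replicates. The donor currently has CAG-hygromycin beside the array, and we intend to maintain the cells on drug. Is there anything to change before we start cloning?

Swap CAG for the human PGK promoter. You want to film a region that keeps its normal schedule, and a resident marker can change that schedule. In mouse ES cells, CAG on a short resistance gene can make a silent late domain replicate earlier, probably through transcriptional elongation. Mouse PGK, the usual supposedly gentle substitute, can do so too. Human PGK seldom does, yet supports hygromycin selection.

The direct evidence is narrow and comes from mouse cells, so treat this as a starting design to validate in your iPS line.

1. Sequence the promoter and confirm that it matches human PGK1. A plasmid label often omits the species.

2. Give it a short transcript ending in a polyA signal, and orient it away from long genes. Human PGK can also advance timing when it drives a very long transcript, and nobody knows a universally safe length.

3. Tag one allele. Make a second line with only the marker at the same position, so you can distinguish marker effects from array effects.

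4. Run Repli-seq on biological replicates of both lines and the parent. Calculate log2(early/late) for each haplotype in 50-kb bins, then take shift = (tagged − untagged) − (the same haplotype difference in the parent). Examine single bins and the regional mean.

5. Check that the marker-only shift lies within replicate variation, and then check the array line likewise. Since your project relies on finding no change, use multi-fraction Repli-seq. Two fractions can hide a modest advance in very late DNA.

6. Look for transcription beyond the polyA signal with haplotype-resolved nascent RNA sequencing in both lines. If the marker alone shifts timing, redesign or excise it. If the array raises transcription, remove the marker before blaming the array itself.

If you can give up continuous selection and excise the marker before measuring, the promoter hardly matters.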